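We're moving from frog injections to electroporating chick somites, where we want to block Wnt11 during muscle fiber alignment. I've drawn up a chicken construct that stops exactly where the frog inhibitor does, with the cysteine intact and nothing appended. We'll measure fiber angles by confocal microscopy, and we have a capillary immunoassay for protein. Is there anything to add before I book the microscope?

Add more endpoints, including one about 12 residues upstream. That shift makes human WNT11 inhibit better and frog Wnt11b worse, so even your clean copy could be weak. Those two proteins offer no rule for chicken.

Electroporate equal DNA doses, detect a common epitope, and normalize protein to loading and delivery. Include full-length Wnt11 and an independent knockdown. Too much and too little signal may both scatter fibers, so first find a readout that separates those controls. Then take forward a fragment that accumulates well and resembles the knockdown.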